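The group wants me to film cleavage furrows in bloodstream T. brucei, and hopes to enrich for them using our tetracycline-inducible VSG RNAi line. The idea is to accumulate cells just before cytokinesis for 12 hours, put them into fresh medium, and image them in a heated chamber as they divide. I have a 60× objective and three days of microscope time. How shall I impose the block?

A block is only useful to me if it lifts. When the agent holding it is supplied in great excess, even a good wash may leave enough to hold it longer. Our everyday 1 µg/ml tetracycline is about 500-fold more than this arrest takes. Carryover could keep VSG suppressed, leaving me with few furrows and the impression that the enrichment idea is hopeless.

It may be inefficient anyway, since possibly only a minority of cells recover, but I shouldn't add an avoidable obstacle.

I'd have guessed that the less stable tetracycline would suit release best. Yet the better-supported choice is doxycycline at its lowest fully arresting dose, around 300 pg/ml, which still permits recovery. Tetracycline takes about 2 ng/ml and reportedly gives more variable results.

First, then, I'll run growth curves at 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with tetracycline-free serum. The lowest that always matches routine induction becomes my 12-hour pulse. I'll wash in 20 ml, retain selection, and concentrate my filming from about 24 hours afterwards.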